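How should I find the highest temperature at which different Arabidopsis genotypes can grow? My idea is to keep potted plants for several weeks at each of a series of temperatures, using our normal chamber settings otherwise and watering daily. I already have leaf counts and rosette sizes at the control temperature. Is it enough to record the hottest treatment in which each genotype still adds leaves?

Best answer: Your limits could come out too low, perhaps by 4°C, because heating at ordinary humidity also makes the air much more drying. At 60% relative humidity, evaporative demand roughly doubles between 22°C and 36°C. Daily watering and transpirational cooling may not save the plants, probably because water uptake cannot keep pace with loss. Given humid air, Arabidopsis can grow vegetatively for about a month at 36°C, though it will be sterile.

For every treatment above about 32°C, maintain at least 80% humidity from transfer to final scoring. Log it among the pots while the chamber is hot. If you need a humidifier or vented covers, measure the temperature again after adding them. Set the cooler treatments to a similar vapor pressure deficit: about 55% at 22°C matches 80% at 36°C.

Whenever a genotype stops growing, compare humidities at that temperature before calling it the limit. The 80% minimum has not been mapped carefully, so try it in a pilot, and state the humidity beside every limit you report.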